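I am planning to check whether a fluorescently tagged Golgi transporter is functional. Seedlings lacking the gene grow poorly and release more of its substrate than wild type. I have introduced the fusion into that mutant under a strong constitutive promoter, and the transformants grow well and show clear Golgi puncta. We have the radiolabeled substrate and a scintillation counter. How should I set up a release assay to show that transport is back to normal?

The most important preparation is to make lines that express the fusion at its natural level. Your present plants could release as much as the mutant even if the fusion works perfectly. In the mutant, solute apparently remains in the Golgi lumen and is secreted. In an overexpressor, a small share of the protein can reach the cell surface, where it probably lets solute straight out. Such plants can still look healthy and show mainly Golgi signal.

1. Generate two or more independent native-promoter lines in the mutant and measure their transcripts against wild type. Run them together with wild type, the mutant and your existing transformants.
2. Label the seedlings for about two hours, wash them cold, and sample release into medium containing unlabeled substrate. Count the tissue at the end. Fractional efflux is the medium counts divided by the sum of medium and tissue counts.
3. Repeat with an unrelated solute. Normal release of that solute argues against generally leaky cells.
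4. Image both kinds of transformant at identical settings with a cell outline stain. Inspect the edges deliberately, because the puncta will draw your eye.
5. Compare 100 micromolar brefeldin A with solvent alone. Excess release through secretion should fall. Release through surface transporters ought to be less sensitive, although that is untested and the drug disrupts other trafficking too.
6. Overexpress the fusion in wild type against an empty vector. A rise there is a gain of function, since there was no defect to complement.

Call the fusion functional if the native-promoter lines have normal efflux. High, substrate-specific release with surface signal in the overexpressors suggests active protein that is partly misplaced. That evidence is indirect, and some Golgi transporters do not show the effect, so step 6 matters for yours.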